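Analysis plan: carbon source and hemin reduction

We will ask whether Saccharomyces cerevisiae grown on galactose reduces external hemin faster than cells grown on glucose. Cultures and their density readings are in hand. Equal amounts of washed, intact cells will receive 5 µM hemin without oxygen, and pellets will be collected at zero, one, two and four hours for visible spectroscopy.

We will compare slopes of percent reduced (100 × corrected A557 before/after dithionite) against incubation time, accepting only samples prepared as follows.

Each pellet will receive an anaerobic wash of 1–2 minutes in 10% pyridine with 0.2 M NaOH, followed by immediate centrifugation. The separated supernatant alone will be adjusted to 20% pyridine. Four sealed scans within 15 minutes must agree.

Direct extraction with conventional 40% pyridine is excluded because it drives the ferrous peak upward, probably by releasing cell contents. That artifact would count as activity, and no established adjustment removes it.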